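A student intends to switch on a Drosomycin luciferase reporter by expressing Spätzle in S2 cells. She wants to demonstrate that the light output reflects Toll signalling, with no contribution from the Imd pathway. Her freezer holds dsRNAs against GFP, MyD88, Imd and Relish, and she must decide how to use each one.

**Which treatments best test specificity?**
Compared with GFP dsRNA, MyD88 dsRNA should block induction and Imd dsRNA should spare it.

**Would a drop with Relish dsRNA reveal Imd signalling?**
It would not by itself. There is an S2 stock in which Relish silencing reduces this response although Imd silencing does not.

**Could Relish ever be her negative control?**
It could, since the outcome varies by lab. She must first show that its dsRNA suppresses bacterially induced Attacin A reporter activity yet spares her Spätzle response. Until then, she should choose Imd.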